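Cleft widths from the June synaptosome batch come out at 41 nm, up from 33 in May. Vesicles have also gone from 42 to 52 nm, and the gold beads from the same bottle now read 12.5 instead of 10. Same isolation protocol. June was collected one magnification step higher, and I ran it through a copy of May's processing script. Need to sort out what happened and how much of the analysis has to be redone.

The copied script almost certainly applied May's pixel size to June's smaller pixels. Clefts, vesicles and gold all grew by about 1.25 times, and gold can't swell. Multiplying June's lengths by 0.8 gives 32.8 nm clefts and 41.6 nm vesicles, essentially the same as May.

To confirm, compare the script's pixel size with June's acquisition metadata and the facility calibration, allowing for binning. The reconstruction headers may have inherited the error. Use the exact ratio of calibrated to assumed pixel size for the final correction.

Manual traces, picks and sound segmentations can stay in voxel coordinates. Multiply reported lengths by that ratio, areas by its square and volumes by its cube, and recalculate densities per area or volume. Fix the headers with alterheader. Tilt alignment should also survive if the residuals and bead tracking look good, and May needs no changes.

Rerun any automatic step with cutoffs in nanometers, along with template matching. For averaging or other high-resolution work, also redo CTF estimation, CTF correction, dose weighting and reconstruction. Check June's dose per tilt and tilt axis angle at the same time, since both can change with magnification.

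If you only need hand-measured widths, rescaling is enough. Have the script read the pixel size from each mdoc file in future, and keep the 10 nm gold as a routine check.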